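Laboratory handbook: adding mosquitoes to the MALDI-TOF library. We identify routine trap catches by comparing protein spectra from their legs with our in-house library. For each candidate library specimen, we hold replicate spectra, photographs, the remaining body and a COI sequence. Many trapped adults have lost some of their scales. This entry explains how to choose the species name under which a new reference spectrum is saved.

Most people would BLAST the COI sequence and copy the top name. However, a mislabelled record can match perfectly, and nothing will challenge it if the true species lacks a correct record. Every later mosquito matching that spectrum would inherit the error, with an excellent spectral score. Follow these steps, giving most care to the first three.

1. List the region's plausible species and synonyms, noting missing references for each marker. A search can only offer names that it contains.
2. Collect several independent sequences per species, preferably from identified vouchers, and sequence undamaged specimens to fill gaps. A lone record cannot corroborate itself.
3. Align references and candidates over the exact amplicon, and make a bootstrapped maximum-likelihood tree per marker. Include the corresponding region of complete mitogenomes, because length does not validate a label.
4. Quarantine records that cluster with another species or far from their own. Verify them before reuse, since divergence can reflect either error or a real lineage.
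5. Divide differing sites by compared sites for each verified pair. Set cutoffs in the gap between within-species and between-species values, which unverified records could obscure.
6. Compare each candidate with the remaining records under its top hit's name. If only one is close, that record needs investigation.
7. Check morphology and a second marker, which brings in different reference records. Use nuclear markers for hybrids or species sharing mitochondria. When evidence conflicts, examine both the reference and possible contamination.
8. Save a spectrum under a species name only when the evidence agrees. Otherwise, keep the voucher under a provisional name so that it can be revisited.
9. Challenge the finished library with independently identified specimens that were not used to build it. We do not know how common bad labels are, and good spectral scores cannot reveal them.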